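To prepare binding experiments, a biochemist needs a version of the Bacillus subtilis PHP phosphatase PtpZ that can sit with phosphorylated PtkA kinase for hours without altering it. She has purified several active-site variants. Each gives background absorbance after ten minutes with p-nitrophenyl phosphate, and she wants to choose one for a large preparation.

The right test follows from how the signal arises. Well below substrate saturation, the phosphorylated fraction is approximately

f = exp(−kEt),

where E is enzyme concentration, t is time, and k is catalytic efficiency on that substrate.

Background absorbance shows only that kEt was small in the color assay. With PtkA, protein contacts might raise k, and a long incubation with abundant enzyme raises Et. Once kEt reaches three, about 95% of the phosphate is gone. An apparently dead variant, such as one missing a metal-binding histidine, could therefore resemble wild type without having normal kinetics. Nobody can assume this is rare, since the evidence is sparse.

She must therefore measure f on PtkA itself, by immunoblot:

f = (phosphotyrosine/total PtkA with enzyme) ÷ (phosphotyrosine/total PtkA without enzyme).

She should use at least the dose and duration planned for binding, starting at pH 8 with 1 mM manganese chloride and confirming that wild type works. A usable variant keeps f near one. Alanine at the motif III catalytic arginine is the best first candidate.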